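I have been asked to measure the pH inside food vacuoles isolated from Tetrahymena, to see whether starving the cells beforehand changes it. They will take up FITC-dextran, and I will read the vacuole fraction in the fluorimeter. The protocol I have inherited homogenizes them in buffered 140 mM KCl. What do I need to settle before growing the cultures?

I should try a fast, cold isolation in low-salt HEPES/Tris with 210 mM sucrose alongside the inherited one. Dictyostelium AX2 vesicles clump and lose acidity when prepared above roughly 25 mM monovalent ions, though labs differ in what they find. That doesn't tell me whether Tetrahymena is affected, but such a loss could hide a starvation effect, and I can't assume ATP would reverse it. I'll split cultures, match osmolarity, pH and timing, and compare aggregation and vacuole pH. If KCl is consistently worse, I'll switch. If both give equally dispersed, acidic vacuoles, I'll keep it.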